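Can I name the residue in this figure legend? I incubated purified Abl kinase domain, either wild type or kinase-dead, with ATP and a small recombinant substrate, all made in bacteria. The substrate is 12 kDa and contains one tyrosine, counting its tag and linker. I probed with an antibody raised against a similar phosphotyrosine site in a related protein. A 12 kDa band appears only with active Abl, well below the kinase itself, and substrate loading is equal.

Yes, name it. An active-versus-dead comparison leaves the site uncertain when the protein in the band has several tyrosines that could be phosphorylated, because they all lose phosphate together. DYRK1A is such a protein, and the phospho-HIPK2 (Tyr361) antibody detects even its Y321F mutant made in bacteria.

Your substrate has just one tyrosine and runs clear of the kinase, so that band offers no alternative phosphotyrosine. The blank control also shows that the antibody is not detecting unmodified substrate. Report Abl-dependent phosphorylation of that residue and list the antibody as usual.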